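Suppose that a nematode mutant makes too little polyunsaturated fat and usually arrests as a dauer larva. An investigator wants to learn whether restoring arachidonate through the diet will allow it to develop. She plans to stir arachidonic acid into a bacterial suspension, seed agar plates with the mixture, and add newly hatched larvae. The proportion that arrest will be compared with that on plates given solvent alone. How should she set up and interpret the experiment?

She should begin by choosing methyl arachidonate as the supplement. In daf-7;fat-3 C. elegans, this ester reduces dauer formation when mixed into the food at 50 µM, yet an equal concentration of the free acid produces no detectable rescue. An experiment using only the acid can thus dismiss a lipid that matters. In other mutants, starting with the ester is an inexpensive safeguard.

The ester may pass into the animal more easily, or the acid may disappear from the lawn before it is eaten, whether by oxidation, bacterial metabolism or diffusion into the agar. Both accounts lead to the same procedure.

Prepare a 100 mM stock by dissolving the ester in ethanol at 31.9 mg/mL. A convenient convention is to calculate the dose from the volume of agar, so that 50 µM in a 10 mL plate requires 0.5 µmol, or 5 µL of stock. Mix this with the plate's bacteria and seed at once. Make vehicle plates with an equal volume of ethanol, and replicate both treatments equally.

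Place 80–100 larvae on each plate. The conditions for daf-7;fat-3 provide a model: incubate at 20°C for 72 hours, then divide the number of dauers by the total number of animals. Maintain cholesterol at 13 µM, as a tenfold excess gives that strain partial rescue on its own. Include plates with 90 nM Δ7-dafachronic acid, which rescues it, or use a positive control suited to the mutant in hand.

Fewer dauers on ester than on vehicle indicates rescue. A negative result takes more work, because a successful positive control reveals nothing about how much arachidonate the larvae received. If the ester has no effect, she should test a range of doses and assay washed worms for the lipid or its products before rejecting it.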